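When nanoparticles cross one lung culture later than another, it is tempting to declare its cells slower. However, cultures build surface liquid of different depths, and a longer journey possibly explains the lag. In general, a difference in circumstances can be misread as a difference in the property under test.

**Worked case**

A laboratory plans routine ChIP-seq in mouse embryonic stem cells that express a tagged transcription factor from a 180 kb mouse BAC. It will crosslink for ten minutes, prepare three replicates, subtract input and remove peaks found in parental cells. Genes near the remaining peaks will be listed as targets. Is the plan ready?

One threshold will judge regions that start on unequal terms, which favours any with a head start. As liquid depth may add to crossing time, extra DNA adds to read counts, so genes on the clone could be listed without being bound. In flies, questionable peaks can blanket a BAC's source interval despite input and untagged controls, probably for this reason. In mouse cells, that is grounds for checking.

The analysis therefore needs an amendment. Compare the interval's peak count with that of equally long flanks, looking for a pile-up bounded by the clone's ends. Set its peaks aside by default, derive the motif elsewhere, and recover only those with independent support, such as a strong match near a distinct summit.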